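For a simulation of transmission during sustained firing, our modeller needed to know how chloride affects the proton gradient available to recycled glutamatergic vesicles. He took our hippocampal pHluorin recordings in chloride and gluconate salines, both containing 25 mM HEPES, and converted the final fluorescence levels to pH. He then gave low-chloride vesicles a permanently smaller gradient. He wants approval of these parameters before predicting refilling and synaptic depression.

The smaller gradient should not go into the model yet, because it may describe our saline recipe. Once chloride is replaced, the pH a vesicle reaches becomes sensitive to the buffer it took up. Gluconate with 25 mM HEPES can leave an offset that is absent with less HEPES or with methanesulfonate. Using identical HEPES in both baths does not prevent this, and every refilling prediction would inherit the error.

We should first collect traces for all three anions at 5 and 25 mM HEPES, normalise them to the end of stimulation, and fit exponentials with free offsets. Rates need their own measurement, since ordinary decays include endocytosis. For those, we should apply pH 5.25 MES saline as stimulation ends, acquire at about 5 Hz, and fit the protected signal, using an unstimulated quench for background and exchange speed.

If only the slowing is consistent, he should make the acidification rate depend on chloride and treat the offset as dependent on buffering. This behaviour is not widely established, so he should use our measured values and restrict them to glutamatergic terminals.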